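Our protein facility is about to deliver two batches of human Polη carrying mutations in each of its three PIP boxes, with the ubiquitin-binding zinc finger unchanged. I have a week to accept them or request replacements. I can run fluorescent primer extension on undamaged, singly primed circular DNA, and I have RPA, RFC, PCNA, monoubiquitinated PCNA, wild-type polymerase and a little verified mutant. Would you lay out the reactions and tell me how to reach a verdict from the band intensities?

The most important thing is to expect the right direction. A good batch will extend less with PCNA than without it, and monoubiquitinated PCNA will inhibit it too. The zinc finger needs at least one PIP box to give net stimulation. If you demand no response to PCNA, or a boost from ubiquitin, you could send back sound protein.

Start with a mix giving 1.3 nM template, 364 nM RPA and 10.4 nM RFC. Include 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP, at pH 7.5. Stay with these levels, as the inhibition is not established at other salt or protein concentrations.

Divide the mix into three sets, with no clamp, 20 nM PCNA trimer or 20 nM ubiquitinated trimer. In each set, test both batches, the verified mutant and wild type at 0.25, 0.5 and 1 nM. Incubate for 10 minutes at 30°C.

Quantify extension where the no-clamp signal is strong enough to reveal a decrease. Divide each clamp value by the no-clamp value for the same batch and concentration. There is no general cut-off for these ratios, so derive any limits from your own replicates of the verified proteins.

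Look at wild type before anything else. It should increase with PCNA and increase further with the ubiquitinated clamp. If it is not stimulated, troubleshoot the assay and postpone the verdict.

Next, compare the new batches with the verified mutant without a clamp. A large deficit here raises a real concern about the preparation, because the clamp cannot explain it.

Then read the mutant ratios. If a batch is flat or stimulated, verify its identity and your conditions before rejecting it. If it has normal basal activity and both ratios fall below one, it behaves as expected. That does not establish identity or purity, so review the facility's evidence for those, and accept the batch if that is in order.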